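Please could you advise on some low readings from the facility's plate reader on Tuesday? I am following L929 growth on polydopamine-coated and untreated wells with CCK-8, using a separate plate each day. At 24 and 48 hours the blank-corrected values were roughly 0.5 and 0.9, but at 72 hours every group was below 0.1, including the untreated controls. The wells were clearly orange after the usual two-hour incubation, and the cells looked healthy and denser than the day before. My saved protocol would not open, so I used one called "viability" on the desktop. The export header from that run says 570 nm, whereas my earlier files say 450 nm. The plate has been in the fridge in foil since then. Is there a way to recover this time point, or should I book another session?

The low readings almost certainly come from the wavelength. The orange CCK-8 product absorbs near 450 nm and very little at 570 nm, so the "viability" protocol was probably set up for MTT. Your cells sound fine, but you cannot reliably convert those readings to 450 nm values.

Ask for five minutes on the reader today, and check whether Tuesday's raw file happens to include a 450 nm measurement. If it doesn't, let the plate reach room temperature in its foil, wipe off condensation, pop any bubbles and read at 450 nm, subtracting the blanks on that plate. Use a 650 nm reference only if you did so before. A strong signal will confirm the explanation.

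The reread may give you a useful comparison between coated and untreated wells, provided the blanks are still pale and the replicates agree. However, refrigeration slows colour development without stopping it immediately, and evaporation can concentrate the dye. Label these values as a delayed read and keep them off the curve with your 24 and 48 hour results. Adding fresh reagent will not recover the time point either.

For a reportable growth curve, book another session and repeat all three time points from one seeding, since a lone 72 hour plate would come from a different batch. Keep the seeding density and two-hour incubation unless the reread approaches an absorbance of 2. In that case, seed fewer cells or use one hour throughout, so that the last point stays in the linear range. Include cell-free coated wells with medium and CCK-8, because polydopamine absorbs light and can reduce the dye. If those blanks are high, transfer equal volumes to a clean plate for reading, which removes the coating's own absorbance.

Before you go, ask the facility to rebuild your protocol with "CCK-8 450 nm" in its name, and check the values before taking each plate away.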